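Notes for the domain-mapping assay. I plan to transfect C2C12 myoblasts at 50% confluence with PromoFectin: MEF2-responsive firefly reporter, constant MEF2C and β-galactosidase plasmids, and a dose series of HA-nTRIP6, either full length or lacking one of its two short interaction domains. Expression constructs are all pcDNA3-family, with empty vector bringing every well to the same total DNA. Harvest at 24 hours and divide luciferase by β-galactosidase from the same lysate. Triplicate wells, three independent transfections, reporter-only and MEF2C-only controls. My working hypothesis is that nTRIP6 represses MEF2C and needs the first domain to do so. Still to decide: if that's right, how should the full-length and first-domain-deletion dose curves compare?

Normalised reporter assays were largely worked out in readily transfected lines whose state changes little during the experiment. They rely on a stable cell background, a reference plasmid that tracks delivery, and a response dominated by the transfected proteins. C2C12 cells deserve a check on these points because they can differentiate and already contain MEF2 factors and TRIP6.

Differentiation would raise endogenous MEF2 activity and could be mistaken for a direct effect on MEF2C. However, it generally needs crowding or serum withdrawal and develops over days. Cells transfected at 50% confluence and kept in growth medium for 24 hours should remain mostly myoblasts. Endogenous proteins may shift the baseline or narrow the response, but that background is shared by both constructs and is measured by the controls.

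The reference could mislead if rising nTRIP6 changed β-galactosidase expression. Constant total DNA with a matching empty vector largely equalises promoter competition, and any remaining effect would have to be large and construct-specific to create the predicted difference. The raw β-galactosidase values would reveal that.

A deletion could also appear inactive because the protein is unstable or excluded from the nucleus. Removing a short segment need not do either, and the HA tag allows expression and location to be compared directly.

If the hypothesis is right, both curves should start at the MEF2C-only value, well above reporter alone. Full-length nTRIP6 should lower the luciferase to β-galactosidase ratio progressively with dose, perhaps reaching a plateau. The first-domain deletion should stay roughly flat near the MEF2C-only value, so the gap widens with dose at comparable nuclear protein levels. A shallower decline would mean that the domain contributes without being essential, and overlapping declines would argue against the requirement. The hypothesis makes no prediction for the second-domain deletion, although continued repression by it would show that the requirement is specific to the first domain.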